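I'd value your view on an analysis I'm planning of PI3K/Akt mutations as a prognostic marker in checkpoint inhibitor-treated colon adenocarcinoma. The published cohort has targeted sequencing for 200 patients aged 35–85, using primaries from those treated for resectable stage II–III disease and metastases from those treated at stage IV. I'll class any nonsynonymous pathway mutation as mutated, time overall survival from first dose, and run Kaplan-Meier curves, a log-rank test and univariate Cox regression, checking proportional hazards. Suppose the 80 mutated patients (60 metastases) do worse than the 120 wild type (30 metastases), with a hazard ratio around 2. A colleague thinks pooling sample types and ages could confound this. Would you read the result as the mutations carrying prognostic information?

I first want to know who is in each group. Metastases make up 75% of the mutated samples but only 25% of the wild-type samples. Here, sample type also marks stage IV versus resectable disease at treatment, which strongly affects survival from first dose.

Could that alone give a hazard ratio of 2? Suppose the mutations do nothing and stage IV carries four times the hazard. The groups' initial average hazards would be 0.75 × 4 + 0.25 = 3.25 and 0.25 × 4 + 0.75 = 1.75, a ratio of about 1.9. That is rough, but a fourfold or greater stage effect is entirely plausible. Passing a proportional hazards check would not exclude it.

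Age worries me less. It would need a substantial imbalance between groups, and a wide age range alone doesn't imply one.

I would not read this as evidence of prognostic information beyond stage. Your colleague is right about sample type, which could explain the whole result. I would fit a Cox model stratified by disease setting, adjusted for age and, where available, microsatellite status and mutation burden. I would also plot survival separately for metastases (60 mutated versus 30 wild type) and primaries (20 versus 90). I expect the hazard ratio to shrink substantially towards 1.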